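A label is known to be specific only where somebody has looked. Elsewhere, it may select cells that the original survey never included.

The G42 mouse line, for example, lights up fast-firing inhibitory neurons in the neocortex. In piriform cortex, which handles smell, it lights up a different population that fires more slowly. Anyone trusting the label there would assign those cells' behaviour to the wrong class. A short move within one organ can change what a marker means.

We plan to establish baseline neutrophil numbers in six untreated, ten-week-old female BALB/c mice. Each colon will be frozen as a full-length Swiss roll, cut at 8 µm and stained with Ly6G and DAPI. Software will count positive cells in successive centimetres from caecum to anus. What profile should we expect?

This count also carries a lone identifier across anatomical regions, so any local cells that share it will swell the total. Ly6G earned its reputation in blood and spleen, as G42 did in neocortex, and the distal colon is its piriform cortex. Absorptive colonocytes there express Ly6G RNA and protein strongly without inflammation, whereas proximal epithelium shows little or none. Expect counts to climb towards the anus, falsely suggesting resident neutrophils.

Any real neutrophils will stain as well, so the task is to separate two populations.

1. Stain for neutrophil elastase, EpCAM and DAPI.
2. Pilot the panel on healthy proximal, healthy distal and inflamed colon.
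3. Classify epithelium first, then count elastase-positive, EpCAM-negative cells, confirming ring-shaped or lobed nuclei in a subset.
4. Check that healthy distal counts are near zero. Treat continuous rows of counted cells as probable colonocytes, and correct the classification.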